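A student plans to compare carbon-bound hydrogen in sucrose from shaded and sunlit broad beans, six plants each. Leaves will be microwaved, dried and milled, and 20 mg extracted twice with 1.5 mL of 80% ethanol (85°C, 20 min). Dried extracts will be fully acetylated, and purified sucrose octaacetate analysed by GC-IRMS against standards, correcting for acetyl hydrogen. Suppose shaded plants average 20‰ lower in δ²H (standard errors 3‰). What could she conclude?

She could conclude that carbon-bound hydrogen in leaf sucrose is about 20‰ more depleted in deuterium in the shaded plants. The difference is nearly five times its standard error of roughly 4‰.

Hot aqueous ethanol does exchange hydrogen with sucrose, but only at the hydroxyl groups, and acetylation removes those hydrogens. Carbon-bound hydrogen is stable under these conditions, and microwaving has inactivated the enzymes that might alter it. Two extractions with such an excess of solvent recover nearly all the sucrose, dissolution barely separates its isotopic forms, and both groups receive identical treatment. The difference therefore arose in the plants, although these data do not separate metabolic effects from differences in leaf water.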